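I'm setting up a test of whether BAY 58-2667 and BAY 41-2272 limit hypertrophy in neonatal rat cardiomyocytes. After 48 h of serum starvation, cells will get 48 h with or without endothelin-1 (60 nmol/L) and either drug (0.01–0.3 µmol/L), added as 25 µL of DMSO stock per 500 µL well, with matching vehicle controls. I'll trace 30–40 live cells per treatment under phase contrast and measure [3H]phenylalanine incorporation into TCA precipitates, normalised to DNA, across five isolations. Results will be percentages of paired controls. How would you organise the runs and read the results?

Suppose we finish with tidy percentages and the wrong conclusion. What could matched controls have hidden? Every well shares the solvent, and 25 µL in 500 µL is about 5% DMSO, some fifty times the customary 0.1%. We could tolerate a small, shared effect, but roughly 0.7 mol/L for 48 h is likely to suppress protein synthesis and shrink or kill serum-starved myocytes.

Setting vehicle to 100% conceals that injury. Tracing live cells selects survivors, and dividing by DNA conceals cell loss. Nor will the damage cancel, because cells that can barely respond to endothelin leave little hypertrophy for either drug to prevent. As written, we would probably get a blunted, erratic response that says little about the drugs.

So we fix the dosing first. We can add 0.5 µL of 0.01–0.3 mmol/L stock per well or, more accurately, dilute that stock fiftyfold in medium and add 25 µL, giving 0.1% DMSO throughout. We then confirm that vehicle matches solvent-free wells for viability and endothelin response, and run every condition within each isolation. Treating the five isolations as our replicates, we inspect raw values and call a drug antihypertrophic if it reduces the endothelin-induced rise in both area and incorporation without lowering basal values or DNA per well.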